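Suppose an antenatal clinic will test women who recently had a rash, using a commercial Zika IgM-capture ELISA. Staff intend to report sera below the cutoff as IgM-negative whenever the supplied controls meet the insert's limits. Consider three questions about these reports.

**Do passing controls justify them?**

No. One chikungunya kit's controls pass even when weak detection antibody turns true positives negative. If the Zika controls also work without that antibody, they could conceal the same failure.

**What belongs in every run?**

Staff should add an independently confirmed Zika IgM-positive serum. Unless it reads positive, they must hold the negatives and retest with another lot or assay.

**Is that enough?**

No, a kit can detect it while missing most positives. Release negatives only from lots that have also detected several known positives, from weak to strong.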